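A bacterial sensor is meant to report a chemical by switching on a gene. Its activator protein should wait for that chemical, but when made in great excess it starts transcription unprompted. Background rises, and the sensor seems to care much less whether the chemical is present.

Fluorescent tagging can mislead similarly. In the amoeba Dictyostelium, a protein that visits the centrosome for minutes can appear to live there permanently when its tagged form is overproduced. Tagging the native gene reveals the brief visit. Both proteins look less regulated when there is too much of them.

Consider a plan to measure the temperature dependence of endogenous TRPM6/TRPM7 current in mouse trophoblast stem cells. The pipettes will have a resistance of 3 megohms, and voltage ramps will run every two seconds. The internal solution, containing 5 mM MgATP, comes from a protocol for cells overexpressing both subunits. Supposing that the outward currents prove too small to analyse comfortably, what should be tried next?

The recipe was chosen where the protein is unusually plentiful, and such conditions can conceal a restraint that matters elsewhere. Like the activator that ignores its chemical, the overexpressed heteromer is reported to ignore MgATP. Native current is inhibited, so one could waste weeks blaming seals or cultures for a loss caused by the pipette solution.

The match has limits. The reason for the channel's discrepancy is unresolved, and these cells have no excess expression to reduce. It is the borrowed recipe that must change.

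Native TRPM6 gives only partial protection, with an IC50 near 3.2 mM against 1.5 mM in its absence. The native curve leaves about 30% of the nucleotide-free current at 5 mM, 70% at 2 mM and 90% at 1 mM. Try 2 mM, which should roughly double the amplitude. Interleave nucleotide-free recordings at equal free Mg2+, and titrate MgATP if the ratio departs from the prediction.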